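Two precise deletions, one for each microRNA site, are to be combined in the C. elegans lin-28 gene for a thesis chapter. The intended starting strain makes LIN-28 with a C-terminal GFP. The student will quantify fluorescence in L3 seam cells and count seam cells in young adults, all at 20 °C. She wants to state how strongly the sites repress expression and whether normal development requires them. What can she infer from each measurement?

Begin with what produces each reading. Fluorescence follows the amount of fusion protein, whereas development responds to LIN-28 activity in particular cells at particular times.

In a simple model, let normal activity be A, let the edit multiply it by R, and let defects appear above a threshold T. An untagged mutant is abnormal when R × A > T. If tagging leaves a fraction f of net activity, the tagged parent has f × A and its mutant has f × R × A.

Dividing mutant by parent cancels f, so a fold change cannot expose the loss. Crossing the threshold still depends on f, and a defect is hidden whenever

f × R × A < T < R × A.

LIN-28 shows such a split. Losing both sites retards untagged worms, while GFP-tagged worms brighten four- to fivefold in late larval life and appear normal.

Why is f below one? Is each molecule less effective, or are there fewer where they matter? The best guess is a less effective molecule, given that western blots look normal, although slightly lower early mRNA leaves room for a local shortage. Either answer leads to the same steps.

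1. Remove f from the phenotype test by making the identical edit in untagged worms. Keep both parents.

2. Calculate the expression change as tagged mutant fluorescence divided by tagged parent fluorescence, using background-subtracted L3 seam cell values.

3. The model assumes that the edit acts alike in both backgrounds, so compare the two mutant-to-parent mRNA ratios by RT-qPCR.

4. Look for lost activity by measuring let-7, which LIN-28 directly represses, in stage-matched parents. Even a rise under twofold matters.

5. Count seam cells blind in all four strains at 20 °C. A milder tagged defect indicates masking.

A very large R carries both mutants past T, so agreement in a severe genotype cannot replace this comparison. The student should report repression from the tagged pair and developmental requirement from the untagged pair.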